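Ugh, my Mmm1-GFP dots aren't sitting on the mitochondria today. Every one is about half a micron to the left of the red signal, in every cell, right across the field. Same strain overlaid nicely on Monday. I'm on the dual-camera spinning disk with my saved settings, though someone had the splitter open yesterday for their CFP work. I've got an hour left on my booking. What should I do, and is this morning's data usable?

Your two cameras are almost certainly out of register after yesterday's splitter work, and this morning's data should be recoverable. Biology wouldn't shift every dot in the same direction.

Before touching anything, spend ten minutes taking stacks of multicolour beads, such as TetraSpeck, with this morning's exact settings. Cover the centre and corners. If you have no beads, image the same cells in transmitted light on both cameras. An offset there confirms the diagnosis and records the correction you need.

Then ask facility staff to check that the correct dichroic is fully seated. If they can realign it in minutes, take new bead stacks afterwards. Otherwise, leave it alone and keep acquiring, or collect both colours sequentially on one camera if you can tolerate the delay.

Afterwards, measure the bead offset and apply it to copies of your images using Translate in Fiji, or use an affine registration if the corners disagree. Aim for a residual error below one pixel. Don't align the Mmm1 dots to the mitochondria themselves, since that builds in the answer.

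Counts and intensities measured within one channel are usable now, provided both cameras were in focus. Overlap, distances and anything using a red mask need correcting first. Let the facility know today, because other users may be affected.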